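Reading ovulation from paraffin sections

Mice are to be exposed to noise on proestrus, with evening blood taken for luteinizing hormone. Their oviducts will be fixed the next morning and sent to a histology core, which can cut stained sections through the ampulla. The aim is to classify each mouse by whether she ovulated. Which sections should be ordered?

A report based on ampullary sections alone could label an ovulating mouse as blocked. Although most stressed mice with flat evening hormone levels lack oocytes altogether, an occasional one has them further down, for unknown reasons. This is known from very few dissected mice given combined stressors, so check it for noise, and confirm that your sections reveal oocytes in unstressed controls. Order serial sections through both complete oviducts. Tabulate lower oocytes apart, with timing unconfirmed, flag incomplete series, and call ovulation undetected only when both sides are empty throughout.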